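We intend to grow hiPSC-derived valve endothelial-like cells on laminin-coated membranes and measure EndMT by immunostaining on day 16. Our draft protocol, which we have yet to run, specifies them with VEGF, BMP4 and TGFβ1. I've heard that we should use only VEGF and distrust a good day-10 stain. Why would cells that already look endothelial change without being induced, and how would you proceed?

The cause is unsettled, but the behaviour is real. On Matrigel, monolayers specified with that trio can look endothelial on day 10, yet shed PECAM1 and NFATC1 and become mesenchymal by day 16, leaving controls that resemble induced cells. TGFβ and BMP drive EndMT in embryonic valves, so early exposure might start the process. Alternatively, the maintenance medium may be at fault, or non-endothelial cells may take over. Labs get different results, and some cultures hold for several passages.

I would adopt the whole VEGF-only route, since its high yield belongs to these particular progenitors. Working in E6, give Wnt3a/BMP4 on day 0 and FGF2/BMP4 on days 1–4, then replate into 100 ng/mL VEGF. Leave controls in that medium, and induce from day 10 with E6, 100 ng/mL FGF2 and 50 ng/mL TGFβ1.

This gives largely stable iLB C16bm-s16 cells on Matrigel, but treat stability on laminin as unknown. Stain uninduced membranes for PECAM1, NFATC1 and ACTA2 on days 10 and 16, and score induction in batches that retain both endothelial markers with little ACTA2.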